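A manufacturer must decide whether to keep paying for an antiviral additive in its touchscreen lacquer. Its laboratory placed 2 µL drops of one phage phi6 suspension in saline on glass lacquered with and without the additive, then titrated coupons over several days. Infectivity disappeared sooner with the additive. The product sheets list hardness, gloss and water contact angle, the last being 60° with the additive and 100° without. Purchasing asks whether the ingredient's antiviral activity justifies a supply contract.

Compare the lacquers at equal infectious units per wetted area before advising on the contract.

**Question 1. Why can't the existing curves justify the purchase?**

A 2 µL drop covers about 5 mm² at 60° and 2.5 mm² at 100°, so the deposit on the additive lacquer started half as dense. Sparser deposits become undetectable sooner. As a rough guide from glass, a tenfold drop in density costs about fivefold in survival time, so halving it might cut survival by a third or more. A cheap ingredient that merely improved wetting might do the same.

**Question 2. How should the comparison be run?**

First, measure saline footprints on both cleaned lacquers from scaled photographs. Calculate density as concentration × volume / wetted area, ignoring coupon size.

Next, choose a density several logs above detection. Apply the same dose and volume to equal marked areas, checking that the liquid neither pulls back nor overflows. If that fails, set concentration to target density × footprint / drop volume. For 10⁴ units/mm², the drops need 5 × 10⁴ units with the additive and 2.5 × 10⁴ without. Report the unequal doses and drying times.

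Add a tenfold lower density on both lacquers. Holding temperature and humidity fixed, sample from deposition until virus is undetectable. Fit log titer against log time, omitting time zero and allowing curvature, and estimate when each curve crosses one shared detection limit, with confidence intervals.

Finally, check on one lacquer that doubling both dose and area leaves survival similar. Support for matching comes from glass and coated glass, and these lacquers may behave differently.

**Question 3. Which outcome would support buying?**

Plot log survival time against log density. If both lacquers share a curve, spreading probably explains the benefit, and cheaper wetting agents deserve a look. A lower curve with the additive suggests a further effect, although drying speed may contribute. Neither outcome establishes performance under greasy fingerprints.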